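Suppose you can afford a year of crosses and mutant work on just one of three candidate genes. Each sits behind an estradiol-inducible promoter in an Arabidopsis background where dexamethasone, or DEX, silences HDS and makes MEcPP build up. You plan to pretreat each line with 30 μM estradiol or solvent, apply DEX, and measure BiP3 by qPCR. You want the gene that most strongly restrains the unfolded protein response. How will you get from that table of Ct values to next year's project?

Every BiP3 reading from an estradiol-treated plate will carry a reduction caused by the estradiol itself. It happens in these stressed seedlings even when there is no estradiol-inducible construct at all. So three useless candidates could all look like repressors, and you would spend your year on one of them.

What saves you is growing the parent alongside, stressing it with DEX, and giving it the same two pretreatments, estradiol and matched DMSO.

For each biological replicate, subtract the BiP3 Ct from the reference Ct. Within each line, take the estradiol mean minus the DMSO mean. Now subtract the parent's change from each candidate's change. Provided the chemical acts equally across lines on this log2 scale, what remains belongs to the construct. Get its confidence interval from the genotype × estradiol interaction in a two-way ANOVA.

A candidate that merely falls as far as the parent has earned nothing. Give your year to the one with the clearest additional fall, once an empty-vector line shows that switching on the XVE activator doesn't account for it.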